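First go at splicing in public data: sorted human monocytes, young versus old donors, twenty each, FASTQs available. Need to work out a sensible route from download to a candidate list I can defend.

I'd use STAR and rMATS for discovery, then test the candidates in a donor-level model with covariates. With twenty per group, confounding and donor variation are the main things to defend against.

- Read the metadata first. Check sex, batch, library type and sorting markers against age, since monocyte subsets shift with ageing. If age and batch coincide completely, find another dataset. Ideally you want paired reads of 75 bases or more and at least 40 million pairs per donor.
- Download from ENA, verify checksums and merge runs from the same donor. Run fastp and MultiQC.
- Align with two-pass STAR to GRCh38 with the matching GENCODE GTF. Check strandedness and gene body coverage with RSeQC, then expression PCA, sex markers and contamination markers such as CD3E, MS4A1 and FCGR3B. Decide on exclusions now.
- Run rMATS with the correct --readLength and --libType, plus --variable-read-length, --allow-clipping and --individual-counts. Put old donors in --b1 so positive differences mean more inclusion with age.
- Using the JC files, keep events with at least 20 junction reads in 80% of each group. GENCODE lists isoforms that monocytes don't make, and rMATS can build significant events from them, so require reads on every junction of both forms, pooling young and old. For cassette exons, that includes both inclusion junctions, since alternative first and last exons can pass as cassettes.
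- Fit inclusion and skipping counts for all those events with a beta-binomial model, for example in glmmTMB, including age group, sex and batch. Keep FDR below 0.05 and a PSI difference of at least 0.1, with 0.05 as a second tier because ageing effects are often modest.
- Shuffle age labels within batches to check that the hits largely disappear. Inspect the top twenty with sashimi and per-donor PSI plots. Three distinct PSI clusters suggest a genotype effect, which GTEx sQTLs can help identify.

LeafCutter is a good alternative for unannotated junctions and takes covariates directly, though it misses intron retention. Write down your thresholds before looking at results, and check the direction of your best hits in an independent cohort if one exists.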